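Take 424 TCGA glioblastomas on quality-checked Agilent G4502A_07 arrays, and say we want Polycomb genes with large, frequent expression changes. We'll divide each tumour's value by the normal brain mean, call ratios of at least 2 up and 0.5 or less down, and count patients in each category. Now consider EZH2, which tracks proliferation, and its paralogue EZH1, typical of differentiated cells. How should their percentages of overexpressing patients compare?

The comparison depends on where each gene starts in the reference tissue. Normal adult brain consists mostly of non-dividing, differentiated cells, so it expresses little EZH2 and ample EZH1. Glioblastoma is highly proliferative and poorly differentiated, which should raise EZH2 severalfold while leaving EZH1 unchanged or lower.

The twofold cutoff is arbitrary, and it could hide moderate changes. To alter this comparison, however, it would have to miss most of the EZH2 increases or conceal widespread EZH1 increases. The typical EZH2 rise should lie well beyond twofold, and EZH1 is expected to move the other way, so a cutoff of 1.5 or 3 would shift the counts without changing their order. The threshold matters more for how often EZH1 is called down, but large changes are the stated target.

Low EZH2 in normal brain also makes the denominator sensitive to array background, which tends to compress the ratio. That could trim the percentage, but is unlikely to erase so large a difference. Because processed Agilent values are normally log2 ratios, the division should be done on the linear scale, or by subtracting the normal mean in log space and using cutoffs of +1 and −1.

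EZH2 should therefore be overexpressed in the great majority of patients, roughly 90% or more, and EZH1 in almost none, probably a few percent at most. Where EZH1 does cross a threshold, it should mostly be downward.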